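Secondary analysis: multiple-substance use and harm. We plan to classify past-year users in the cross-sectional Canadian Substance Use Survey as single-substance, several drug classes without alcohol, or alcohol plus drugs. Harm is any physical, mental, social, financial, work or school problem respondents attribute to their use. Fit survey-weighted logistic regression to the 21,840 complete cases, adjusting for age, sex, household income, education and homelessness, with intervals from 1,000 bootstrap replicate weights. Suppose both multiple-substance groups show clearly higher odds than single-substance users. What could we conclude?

The first thing I'd consider is who ends up in each group. Your single-substance users will mostly be people who only drink, many of them lightly, whereas the other groups will tend to use more often and take riskier drugs. Each added substance also provides another opportunity for harm. These differences could plausibly account for much of the gap, and your covariates don't capture them. They would help explain the association without making it false, but they prevent you from attributing it to combining substances as such.

Dropping incomplete cases is a smaller worry. To create a clear excess in both groups, missingness would have to depend strongly on use pattern and harm jointly. A modest shift in the estimates is much likelier.

You could conclude that, among past-year users in the population surveyed, multiple-substance use, with or without alcohol, is associated with higher odds of self-attributed harm after adjustment for those five factors. That makes it a useful marker for screening and support. Report the results as odds ratios against a largely alcohol-only reference. They would not establish causation, synergy or use on the same occasion, and ranking the two multiple-substance groups would need a direct contrast.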